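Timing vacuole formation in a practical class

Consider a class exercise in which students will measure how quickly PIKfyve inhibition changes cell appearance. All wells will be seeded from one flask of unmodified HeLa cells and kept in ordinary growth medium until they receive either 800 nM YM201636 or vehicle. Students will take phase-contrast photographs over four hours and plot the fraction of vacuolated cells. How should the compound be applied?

The choice depends on what the cultures have been exposed to. Informal laboratory experience has shown that YM201636 can precipitate easily in the presence of transfection reagents. Cells that have encountered such reagents are therefore washed at least three times with complete medium before treatment, an effective routine in HeLa cells, and inspected afterwards for precipitate. Vacuoles alone are poor evidence of full delivery, because a four-hour exposure to as little as 100 nM produces a mild response.

In this exercise, every well holds unmodified cells in ordinary medium, and phase contrast requires no introduced reporter. There is no transfection mixture to remove, so additional washing would only add handling.

Dilute the stock to 800 nM in warm complete medium, and prepare a control containing the same amount of solvent. Photograph the cells for a starting value, replace their medium with the appropriate solution, and note the time. Return the plate to the incubator between photographs, and divide vacuolated cells by total cells at each interval. Dose the whole plate in this usual way, without extra washes.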